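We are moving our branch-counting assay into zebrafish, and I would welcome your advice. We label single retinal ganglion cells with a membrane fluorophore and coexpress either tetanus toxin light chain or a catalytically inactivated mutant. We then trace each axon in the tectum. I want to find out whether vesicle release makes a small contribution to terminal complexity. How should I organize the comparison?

Raise a third group alongside those two, expressing the fluorophore alone. Match the promoter, strain, age and imaging settings.

Your present design assumes that the mutant protein does nothing. In flies, the inactivated construct IMPTNT-V can change branching a little, possibly through leftover activity. That evidence is limited to one cell type and may not carry over to fish, but the third group lets you check. Without it, similar arbors could mean that both proteins had an effect or that neither did.

From the mean terminal branch counts, estimate three differences with confidence intervals. Active minus fluorophore-only gives the full change. Mutant minus fluorophore-only gives the control's contribution. Active minus mutant gives the remainder. If the mutant moved branching a third as far as the active protein, your original comparison would miss a third of the effect.

Decide beforehand how large a shift would matter, and accept the mutant as neutral only if its interval excludes that much. If both proteins shift the counts equally, residual activity and nonspecific effects both remain possible.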